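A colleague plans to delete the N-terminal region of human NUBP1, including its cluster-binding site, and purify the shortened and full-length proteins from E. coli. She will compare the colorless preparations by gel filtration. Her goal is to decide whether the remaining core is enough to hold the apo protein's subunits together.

Two dimer peaks would wrongly suggest a permanently paired core. With or without its N-terminal site, purified NUBP1 forms a dimer that chelation separates.

She should incubate both constructs overnight at room temperature with 100 mM pyridine-2,6-dicarboxylic acid in 25 mM MOPS, pH 7.0, then size them alongside untreated samples, salt-matched mocks and folded mutants without the shared C-terminal cysteines. Monomer from both chelation and mutation establishes the apo size. Next she should remove chelator and add cluster, checking that pairing requires sulfide and those cysteines. She should judge the deletion by its effect on that switch.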